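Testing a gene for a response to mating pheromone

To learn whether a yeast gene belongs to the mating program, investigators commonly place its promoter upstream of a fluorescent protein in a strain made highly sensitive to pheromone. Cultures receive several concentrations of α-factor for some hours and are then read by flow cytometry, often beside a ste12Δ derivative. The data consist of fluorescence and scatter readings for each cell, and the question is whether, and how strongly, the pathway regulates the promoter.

Hours of pheromone exposure turn these cells into shmoos, and such cells tend to hold more reporter whichever promoter drives it. In sensitive strains, allow for roughly three- to fourfold more. The mechanism is unresolved, but the effect multiplies any specific change, so it inflates induction and can conceal repression. Like true induction, it follows dose and disappears without Ste12. Deleting FAR1 does not remove it.

1. Treat matched PGK1 and TDH3 promoter fusions and a reporter-free strain at every dose and time, using gates that retain shmoos.
2. Subtract treatment-matched autofluorescence to obtain F, and divide by linear side scatter: N = F/SSC.
3. Calculate N(treated)/N(untreated). The constitutive fusions should come out near one, or else scatter has not captured the general increase.
4. Cross-check by dividing the test promoter's raw fold change by that of the constitutive fusions, propagating both errors.

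Present raw and corrected ratios. Only a corrected ratio clearly different from one suggests specific regulation, which should then be confirmed at the mRNA level.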